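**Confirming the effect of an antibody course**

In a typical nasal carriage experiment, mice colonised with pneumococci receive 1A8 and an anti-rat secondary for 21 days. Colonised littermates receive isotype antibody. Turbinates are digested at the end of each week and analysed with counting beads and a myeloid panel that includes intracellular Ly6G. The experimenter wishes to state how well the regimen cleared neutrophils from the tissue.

Give two answers for every harvest, one for Siglec-F+ neutrophils and one for Siglec-F− neutrophils. Long courses can keep the positive subset low while leaving variable numbers of the negative subset. A combined figure blends these responses and obscures which cells the experiment put to the test. Using absolute counts, compute 100 × (1 − treated mean / time-matched isotype mean) for each, with confidence intervals. Findings on this imbalance are sparse and mixed, so compare the two time courses to see whether your model shows it.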